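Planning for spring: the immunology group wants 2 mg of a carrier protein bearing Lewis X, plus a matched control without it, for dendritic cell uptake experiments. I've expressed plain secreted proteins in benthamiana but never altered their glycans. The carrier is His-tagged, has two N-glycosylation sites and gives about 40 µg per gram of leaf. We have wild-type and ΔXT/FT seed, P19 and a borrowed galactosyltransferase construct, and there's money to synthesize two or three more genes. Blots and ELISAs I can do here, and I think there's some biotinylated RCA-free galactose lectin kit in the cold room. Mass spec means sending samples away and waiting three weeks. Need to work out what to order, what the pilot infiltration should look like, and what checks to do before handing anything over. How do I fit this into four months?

I'd use ΔXT/FT plants with P19, making Lewis X with β1,4-galactosyltransferase (GalT) plus α1,3-fucosyltransferase IX (FUT9), and omitting FUT9 for the control.

- In weeks 1 to 4, sow weekly and order FUT9 with the rat α2,6-sialyltransferase targeting region. Order GalT likewise unless the borrowed one has it, since early galactosylation produces hybrid glycans. Buy anti-Lewis X antibody, a positive control and biotinylated Erythrina cristagalli lectin, unless the kit contains it.
- In weeks 5 to 6, compare carrier alone, with GalT, and with both enzymes, using three plants each. Try OD600 0.3 for carrier, 0.1 for P19 and FUT9, and 0.05 or 0.15 for GalT. Purify on day five and blot. FUT9 should bring up Lewis X and reduce lectin binding.
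- In weeks 7 to 9, get glycopeptide mass spec on the best pair. Meanwhile, retitrate GalT if galactosylation looks weak, or raise FUT9 if only Lewis X does.
- In weeks 10 to 12, process 150 g of leaf per version, giving about 3 mg at 50% recovery from nickel and size exclusion columns.
- In weeks 13 to 16, get final mass spec and check purity, aggregation and concentration.

I'd test endotoxin from the pilot onward, agreeing a limit with the immunologists, because Agrobacterium LPS can activate dendritic cells. The spare milligram covers removal losses.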